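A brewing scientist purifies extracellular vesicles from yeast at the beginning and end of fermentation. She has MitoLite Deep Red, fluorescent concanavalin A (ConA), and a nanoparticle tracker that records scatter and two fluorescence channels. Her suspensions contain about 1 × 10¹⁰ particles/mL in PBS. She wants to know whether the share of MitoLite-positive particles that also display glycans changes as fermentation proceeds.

Question 1. The labels have different targets. Can she save time by adding them together?

She should not assume so. Simultaneous incubation with ConA can make nearly all MitoLite-positive particles undetectable, and it may distort the ConA count too. She would lose the very population she wants to describe. Blocked dye access and quenching are possible explanations, but neither has been demonstrated.

Question 2. How should she label the samples?

She should apply MitoLite first. Having titrated each dye separately to avoid saturation and particles in dye-only blanks, she mixes 10 µL of suspension with 1 µL of MitoLite working solution. The tube stands in the dark at room temperature, with one hour as a reasonable first try. She then adds 1 µL of ConA working solution without washing. Once about two hours have passed altogether, she dilutes to 1 mL in PBS and measures all three channels.

Question 3. What must she check before believing the overlap?

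Above all, she must compare each channel with its own single stain, since the evidence is slim and may not extend to yeast. Before the main experiment, she divides one preparation into unstained, MitoLite-only, ConA-only, simultaneous and sequential tubes, closely matching volumes, dye concentrations and exposure times.

Fluorescent concentration over scatter concentration gives the positive fraction. The dual-stained fraction over the single-stained fraction gives retention, where 1 means no loss. Sequential labeling may still lose a minority of events. If the deficit is greater than replicate variation, she tries more time before ConA, or less of it.

She also checks for aggregates using the unstained scatter sizes and counts, and confirms that colocalization disappears after 30 minutes in 0.5% NP-40 before dilution. ConA binding alone cannot show that something is a vesicle or came from the endoplasmic reticulum. Her report should express double positives against each channel's total separately.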